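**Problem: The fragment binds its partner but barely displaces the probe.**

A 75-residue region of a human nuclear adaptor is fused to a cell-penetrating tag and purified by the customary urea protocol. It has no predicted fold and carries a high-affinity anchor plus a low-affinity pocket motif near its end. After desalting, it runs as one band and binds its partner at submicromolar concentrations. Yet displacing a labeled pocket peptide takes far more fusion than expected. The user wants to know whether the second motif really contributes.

**Likely cause.** Urea may have erased local structure that aligns the motifs for simultaneous binding. Desalting does not guarantee recovery, and the surviving anchor hides the loss. Overall affinity can fall just a fewfold while competition falls by an order of magnitude or more, so do not dismiss the motif yet.

**Main remedy.** Repurify without urea, guanidine or heat at any stage. Break the cells with lysozyme on ice in 50 mM phosphate, pH 8, with 300 mM NaCl and 10 mM imidazole. Raise the imidazole to 20 mM to wash the nickel resin and to 250 mM to elute.

**Verification.**

1. Use the same procedure for a variant missing the pocket motif and another with a disabled anchor.
2. Obtain overall dissociation constants in a wash-free assay, because washes overstate differences between fast- and slow-dissociating complexes.
3. Measure the pocket probe's Kd with every partner batch. At about 10 µM, try 1 µM probe with 4 µM partner.
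4. Titrate each fusion and convert polarization to bound probe, B. From the totals of partner (P), probe (L) and fusion (C), calculate free partner as R = Kd × B/(L − B) and bound fusion as X = P − B − R. Fit the competition constant, Kc = R × (C − X)/X.
5. Compare the constants. Cooperating motifs give a Kc close to the overall dissociation constant, and deleting the weak motif costs affinity. A much higher Kc with little deletion penalty points to poor cooperation. If everything weakens equally, suspect the active concentration.
6. Check intact mass, because clipping off the terminal motif can look the same.

**Limits.** This explanation rests on little evidence, and the structure is inferred. If you must keep urea, qualify the product against a small native batch by competition. Chaperones might refold the fusion inside cells, but that needs testing and will not rescue a cell-free assay.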